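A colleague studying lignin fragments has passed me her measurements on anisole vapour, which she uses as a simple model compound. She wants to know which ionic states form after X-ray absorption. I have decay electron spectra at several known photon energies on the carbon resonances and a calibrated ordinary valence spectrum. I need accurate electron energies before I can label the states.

These spectra were taken on resonance, so nuclear motion before decay may have obscured the first band's origin. Mistaking an excited vibrational peak for it would make every binding energy too low. I'll match resolutions, compare each isolated one-hole band with its ordinary counterpart at every photon energy, and trust the least changed envelope, even a broad one. Its peak gets the binding energy of that same peak in the ordinary spectrum. Then I'll add (photon energy − that binding energy) − measured peak kinetic energy to each axis.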